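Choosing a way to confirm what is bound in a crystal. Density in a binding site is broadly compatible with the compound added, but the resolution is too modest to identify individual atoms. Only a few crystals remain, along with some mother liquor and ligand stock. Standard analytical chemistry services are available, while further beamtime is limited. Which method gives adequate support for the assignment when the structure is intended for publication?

Use LC-MS on washed, dissolved crystals. Together with an omit map, that is normally adequate for publication.

Pass two or three crystals quickly through three drops of ligand-free reservoir solution, dissolve them in 10 to 20 µL of 50% acetonitrile with 0.1% formic acid, and spin. Match retention time and accurate mass to the stock, running the final wash as a carryover control. Test diluted stock and mother liquor first to check sensitivity, degradation and PEG interference, and keep one crystal back.

Signal well above the wash establishes that the compound is in the unexposed crystal, while its location, pose and any change in the beam still rest on the density, so report the real-space correlation and B factors too. A quinoline N-oxide, for example, may rearrange without changing mass, so if the omit map can't place its oxygen, model the supplied compound and state the uncertainty. Further beamtime is best reserved for a ligand with an anomalous scatterer such as bromine.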